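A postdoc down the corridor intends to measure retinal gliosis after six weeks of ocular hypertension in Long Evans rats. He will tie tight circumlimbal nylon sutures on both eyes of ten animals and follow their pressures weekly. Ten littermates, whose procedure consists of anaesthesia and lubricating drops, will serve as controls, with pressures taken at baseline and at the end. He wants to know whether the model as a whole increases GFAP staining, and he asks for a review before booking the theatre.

The sparse pressure schedule for the controls is the natural thing to examine. It would be inadequate if they wore sham sutures. In this strain, a retained snug loop produces sustained hypertension in around half of eyes within three to five weeks, even when pressure is normal at surgery. Such controls have to be tied loosely and followed every week.

His littermates, however, receive only anaesthetic and lubricant. There is no loop on their eyes to tighten, and there are no buried passes to scar, so neither proposed route to that delayed rise exists. Baseline and final readings are an ordinary and sufficient record for unoperated eyes. The only animals wearing nylon are meant to become hypertensive, and he is already following them.

The comparison also fits his question, which concerns the effect of the whole model relative to normal retina. He should book the theatre, keep the pressure schedule he has proposed, and compare GFAP staining between the two groups of ten rats.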